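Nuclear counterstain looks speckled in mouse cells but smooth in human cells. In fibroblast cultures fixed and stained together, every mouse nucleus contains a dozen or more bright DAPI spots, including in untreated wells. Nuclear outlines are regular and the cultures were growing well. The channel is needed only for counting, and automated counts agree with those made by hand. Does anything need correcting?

Nothing needs correcting. The bright spots are chromocenters, a normal feature of mouse nuclei. Mouse chromosomes carry large blocks of AT-rich major satellite DNA beside their centromeres, and these cluster into compact foci during interphase. DAPI prefers AT-rich DNA, so the clusters stand out strongly. Human fibroblasts lack comparably prominent clusters and look smoother under identical conditions.

A dozen or more spots is typical of mouse fibroblasts. Their presence in every nucleus, including untreated cells, together with regular outlines and good growth, fits healthy cultures. Apoptotic nuclei would instead be shrunken, intensely bright or broken into separate bodies.

Your automated counts already agree with manual ones, so keep the staining and analysis as they are. Switching to Hoechst would give the same pattern because it also favors AT-rich DNA.

If a future change of objective or software starts splitting mouse nuclei into several objects, try these adjustments in order:

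1. Apply a Gaussian blur before thresholding, starting with a sigma of about 1 micrometer, so that the spots blend into the nucleus.
2. Set the threshold to capture the dimmer nucleoplasm, then fill holes and exclude objects much smaller than a nucleus.
3. Separate touching nuclei by shape, since intensity-based splitting can treat each chromocenter as its own nucleus.

Save a representative image from each species with your settings and the manual comparison, so that the next person who notices the speckles can see that they are expected and the counts have been validated.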